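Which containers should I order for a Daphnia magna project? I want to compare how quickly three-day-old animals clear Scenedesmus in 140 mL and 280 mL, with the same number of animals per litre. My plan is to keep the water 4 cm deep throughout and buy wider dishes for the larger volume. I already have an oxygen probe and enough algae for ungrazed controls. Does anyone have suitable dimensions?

Fix the ratio of water depth to diameter first. Your wider dishes would probably raise clearance through shape, just as deepening would lower it. Daphnia swim faster and graze more in flatter water, even when oxygen and ungrazed algae match. For ratio r, use diameter (4V/(πr))^(1/3). At r = 0.6, order internal diameters of 6.7 and 8.4 cm, giving depths of 4.0 and 5.0 cm. Scaling this way is reasoned rather than proven, so add a second ratio if you can and see whether your volume comparison holds.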